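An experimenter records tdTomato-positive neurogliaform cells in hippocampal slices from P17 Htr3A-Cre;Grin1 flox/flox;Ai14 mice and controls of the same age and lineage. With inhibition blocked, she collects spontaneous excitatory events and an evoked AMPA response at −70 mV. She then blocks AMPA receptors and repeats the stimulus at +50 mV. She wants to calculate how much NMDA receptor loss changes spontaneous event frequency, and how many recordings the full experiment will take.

The calculation follows from how a cell enters the sample.

1. A cell turns red when Cre recombines the reporter. Losing NMDA current additionally requires inactivation of both Grin1 copies and loss of existing receptors. Only some fraction f of red cells is therefore affected.

2. Let normal cells have mean frequency m and affected cells have mean m + d. If escapers behave normally, the mean across red cells is f(m + d) + (1 − f)m = m + fd. Comparing genotypes thus estimates fd instead of d.

3. The driver influences f. For Nkx2.1-Cre it approaches 1. For Htr3A-Cre with the same allele, expect about a quarter null, a quarter reduced and half escaping, at P6–11 and P16–21 alike. Thus f is near 0.5, and pooling loses half the effect.

4. Recovering d requires classifying each cell by something other than frequency. Compute R = peak NMDA current / peak AMPA current, confirming the NMDA component with AP5 in a subset.

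5. Controls define the normal range of R, so their lower limit, about 1 in juveniles, is the cutoff. Because doubling AMPA current also halves R, check absolute NMDA amplitudes. R measures function and cannot establish genotype.

6. Plot frequency against R. Estimate d as the mean frequency below the cutoff minus the control mean.

7. Test the assumption in step 2 using escapers and reporter-negative neurogliaform cells in mutant slices. If both match wild type while low-R cells differ, d is probably cell autonomous. A common shift points to the network.

8. Since N recordings yield about Nf affected cells, obtaining n requires N = n/f. Fourteen affected cells take about 28 recordings, and fourteen nulls take about 56.

The evidence for these fractions is narrow, and the cause of escape is unknown. Estimate f from your own pilot and recalculate N.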